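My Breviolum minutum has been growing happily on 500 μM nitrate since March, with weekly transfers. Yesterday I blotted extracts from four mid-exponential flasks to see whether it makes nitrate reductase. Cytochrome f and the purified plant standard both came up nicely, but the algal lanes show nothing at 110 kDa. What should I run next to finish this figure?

Those lanes probably reflect low abundance, which is common during steady growth on nitrate and does not rule out assimilation. The enzyme accumulates when nitrate returns after starvation. Give all four cultures four days without nitrogen, collect a baseline, then supply 500 μM nitrate, free of ammonium, at roughly 150 μmol photons/m²/s. Leave a portion of each starved for comparison. Harvest three and six hours later, extract straight away, and blot beside yesterday's samples. Look for a repeatable increase relative to cytochrome f, adjusting the timing if your strain needs it.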